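Dear Student,

A fly wing with overactive TOR signalling stains weakly for DIAP1, a protein used to gauge the gene regulator Yorkie. Yet Yorkie's transcriptional activity isn't detectably lower. The protein seems to be lost at a later step, possibly as part of a response favouring cell death.

Likewise, cells stripped of the cofactors CBP and p300 can make extra protein from an introduced gene. Measure that protein on chromosomes, and its abundance may mask a weakened grip. Both measurements lean on cellular housekeeping that the experiment itself disturbs.

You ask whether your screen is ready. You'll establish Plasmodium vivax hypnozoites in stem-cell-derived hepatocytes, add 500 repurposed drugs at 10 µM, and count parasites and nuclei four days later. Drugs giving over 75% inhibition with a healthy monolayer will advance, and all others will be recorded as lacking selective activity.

You are also relying on treated cells to turn an effect into a signal, and when they falter, the signal misleads. For those proteins the hidden variable is production or loss. For you it is removal of injured parasites. In primary hepatocytes, removal appears to require a healthy host, and hypnozoite counts often rebound at toxic doses. Your cells may behave similarly, so your negative list could contain good drugs.

Please change that last rule. A selective drug can look inactive at 10 µM, so record wells with about 20% nuclei loss or more as unresolved, however many parasites remain. Retest them at 1 and 0.1 µM, and titrate any that inhibit without host loss. If your cells share the problem, those curves should lose apparent activity just as nuclei begin to disappear.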